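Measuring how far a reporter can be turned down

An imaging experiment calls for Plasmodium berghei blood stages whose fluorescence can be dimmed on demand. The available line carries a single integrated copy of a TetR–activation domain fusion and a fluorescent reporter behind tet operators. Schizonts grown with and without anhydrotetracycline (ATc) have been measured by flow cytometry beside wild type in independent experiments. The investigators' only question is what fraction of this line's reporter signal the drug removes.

The ordinary comparison of treated and untreated parasites answers this question. Using mean fluorescence, calculate the fraction removed as (untreated − treated) / (untreated − wild type). Do so for each experiment, and report the average and its spread.

A further control becomes necessary when the lost signal is attributed to the fused domain. TetR alone can drive a tet-operator reporter in P. berghei, so a claim about the domain requires an excess over a matched, single-copy TetR-only line. These investigators make no such attribution. They are measuring the response of the complete switch, and the fraction removed is the same whichever part of the protein drives transcription. A TetR-only line would not alter their answer, and they can proceed with the data in hand.

The result should be described as ATc repression of the reporter in this line. Before imaging, it is sensible to confirm that untreated parasites are bright enough for the microscope. Any other life stage needs its own check, since regulation in blood does not ensure regulation in mosquitoes.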